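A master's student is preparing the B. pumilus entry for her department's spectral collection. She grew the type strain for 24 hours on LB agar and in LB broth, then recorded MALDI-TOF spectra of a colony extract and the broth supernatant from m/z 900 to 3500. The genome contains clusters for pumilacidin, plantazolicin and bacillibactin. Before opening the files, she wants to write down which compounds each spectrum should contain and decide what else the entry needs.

**Question 1. What should she expect in each spectrum?**

She should expect plantazolicin near m/z 1336.5 in the colony extract and probably bacillibactin in the supernatant. Her scan misses protonated bacillibactin at 883.4, leaving its sodium and potassium adducts at 905.4 and 921.4. This widespread compound cannot identify the species.

Most importantly, she should not count on pumilacidin. Type and laboratory reference strains can carry a signature cluster without detectable product, and this strain is a known example, for reasons not established. Expectations must come from chemical measurements of the exact strain, with genome predictions kept as candidates.

**Question 2. How should she test those candidates?**

She should grow a confirmed pumilacidin producer and additional isolates beside her strain. Because production depends on conditions, she should use LB, tryptic soy and glucose–glutamate media and sample between about 8 and 72 hours.

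She should extract cell surfaces with 50% acetonitrile containing 0.1% trifluoroacetic acid and measure supernatants separately, using cyano-hydroxycinnamic acid matrix in positive reflector mode over at least m/z 800–3500.

The surface extract is the deciding sample. Pumilacidins form a 14 Da ladder around 1050–1150 there, but appear only weakly in supernatants, even from a producer. Each assignment needs checking against medium blanks, adducts 22 and 38 Da above the protonated ion, and fragmentation. Unmatched peaks remain unassigned.

**Question 3. What should she conclude if the ladder never appears?**

She first checks that the producer showed it, then confirms her strain's identity by protein fingerprinting. If both checks pass and the ladder is missing across media, times and fractions, she records "pumilacidin not detected under these conditions." Absence alone implies neither failed extraction nor a mislabeled culture.

Trace production remains possible, and knowledge rests on few strains per species. Her additional isolates will help show whether the entry represents B. pumilus more broadly.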